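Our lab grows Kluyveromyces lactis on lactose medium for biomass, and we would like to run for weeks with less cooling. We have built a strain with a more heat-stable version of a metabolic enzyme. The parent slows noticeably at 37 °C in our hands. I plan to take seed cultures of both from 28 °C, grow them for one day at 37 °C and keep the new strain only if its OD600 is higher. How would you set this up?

Your seed cultures come from 28 °C, whereas your process needs cells whose ancestors have been hot for weeks. For a day or two after such a move, a better strain can look just like its parent, so your rule could discard a useful one. The cells may be living on enzymes and membranes built in the cool, though that is only a hypothesis. Each doubling roughly halves that inheritance, and a full flask barely doubles, so they need fresh medium repeatedly.

Pick five colonies per strain and preculture them separately at 28 °C. Inoculate each into 20 mL of your lactose medium at OD600 0.1, and shake at 200 rpm, keeping within half a degree of 37 °C. At each 24-hour mark, note the density and reseed a fresh flask at 0.1. For a final volume of 20 mL, the inoculum in millilitres is 2 divided by the measured OD600.

Above all, commit to seven passages before deciding anything. Little is known about how the delay varies among yeasts, so chart every reading and carry on longer if either strain's densities are still changing. Let the flattening of those trends, rather than a p value, tell you when to stop.

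Agree now that the final three passages will be your comparison window. Reduce each lineage to its mean over that window, because its daily values are linked, and compare five against five with a two-sided Welch's t-test. Keep the new strain if its lead persists across passages and lineages. An abrupt gain in a single flask suggests a spontaneous mutation and calls for a repeat with independent transformants.

Carry a parallel set at 28 °C to learn whether any gain depends on heat. Finally, if your process design needs a growth rate, follow a full curve during a late passage, since the daily endpoint also reflects lag and yield.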